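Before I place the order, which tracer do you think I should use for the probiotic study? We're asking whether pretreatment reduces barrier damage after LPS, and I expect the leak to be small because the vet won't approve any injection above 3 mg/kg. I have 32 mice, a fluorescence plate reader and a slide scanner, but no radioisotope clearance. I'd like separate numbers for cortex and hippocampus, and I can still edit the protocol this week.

Order sodium fluorescein. At 376 Da, it picks up small leaks that albumin-bound Evans blue can miss, and your plate reader can measure it in dissected regions.

A single 3 mg/kg LPS dose may leave too little leak for a probiotic to reduce, so I'd give 2 mg/kg intraperitoneally on two consecutive days, one hour after lights-off. This can give consistent, survivable leak in C57BL/6 mice, though responses vary between labs and strains.

1. Use four mice to check tolerance and that you can detect a hippocampal leak, leaving seven per group for probiotic or vehicle crossed with LPS or saline.
2. At 24 hours after the second LPS dose, inject 100 mg/kg fluorescein, intravenously if you're practiced or otherwise intraperitoneally.
3. After 30 minutes, collect blood under terminal anesthesia and perfuse with 25 mL cold PBS. Dissect and weigh cortex and hippocampus, pooling both hippocampi in about 200 µL.
4. Homogenize, add an equal volume of 20% TCA, spin, and bring the supernatant to pH 8 to 9, since acid quenches fluorescein.
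5. Read at 485/525 nm with matched standards and tracer-free tissue blanks. Normalize to tissue weight and serum, because LPS slows tracer clearance.

Lysine-fixable 3 kDa dextran on the slide scanner can locate patchy leaks, but is probably too large for this one, costs more and is harder to quantify.

While the protocol is open, add fluorescein and the two-dose schedule, and ask the vet about a fallback of 3 mg/kg at 0, 6 and 24 hours, with collection at 28. It opens the barrier more reliably than one dose, but the mice get sicker. Either cumulative dose needs explicit approval.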